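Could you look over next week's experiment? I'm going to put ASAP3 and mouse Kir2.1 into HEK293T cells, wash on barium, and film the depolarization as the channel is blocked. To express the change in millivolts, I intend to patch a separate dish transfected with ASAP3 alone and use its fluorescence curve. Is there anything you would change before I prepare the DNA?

Use rEstus2s-A79W in place of ASAP3, at 0.5 µg of sensor plasmid and 0.5 µg of channel plasmid per 35-mm dish. Overexpressing mouse Kir2.1 costs ASAP3 around half its response and pushes its midpoint positive, so your separate dish would supply the wrong conversion. Don't count on barium to remove the interference, which requires no channel current.

Under these conditions, rEstus2s-A79W is virtually unaffected, though a little slower than its parent. Other doses or cells would first need a voltage-clamp comparison with and without the channel. For next week, switch sensors and calibrate the new one.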